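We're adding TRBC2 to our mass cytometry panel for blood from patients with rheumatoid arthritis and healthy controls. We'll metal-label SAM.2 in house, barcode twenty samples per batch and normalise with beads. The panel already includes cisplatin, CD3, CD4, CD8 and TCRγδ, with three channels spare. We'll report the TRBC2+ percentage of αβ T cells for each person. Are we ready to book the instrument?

Your endpoint relies on a single probe lifting every target cell clear of background. When binding is marginal, the lower tail of the positive population disappears into the negatives, whatever the detector. Beads correct instrument drift, but can't recover those cells. If your conjugate behaves this way, TRBC2 usage will read low, perhaps by a different amount in each person, and could be mistaken for a disturbed repertoire.

In fluorescence cytometry with indirect staining, the choice of anti-TRBC2 clone can change the answer, with SAM.2 sometimes falling twenty points or so below JX1.1. Evidence from different laboratories is mixed, and for a metal conjugate this is only a suspicion. A small pilot should settle it before you commit the cohort.

Give one spare channel to anti-TRBC1 (JOVI.1), and confirm that the full cocktail doesn't reduce its signal. Stain several healthy donors and gate live, single CD3+TCRγδ− cells. Borrowing the flow benchmarks, you should find two distinct clusters, about 1–2% double positives and no more than about 3% double negatives. A large double-negative group beside clean TRBC1 staining suggests missed TRBC2+ cells. In that case, test JX1.1 or KFNM, since dropping the group from the denominator leaves bias. Once a pair passes, keep both antibodies for the patients, in whom TRBC1 alone can give spurious dim subsets even without T cell cancer.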